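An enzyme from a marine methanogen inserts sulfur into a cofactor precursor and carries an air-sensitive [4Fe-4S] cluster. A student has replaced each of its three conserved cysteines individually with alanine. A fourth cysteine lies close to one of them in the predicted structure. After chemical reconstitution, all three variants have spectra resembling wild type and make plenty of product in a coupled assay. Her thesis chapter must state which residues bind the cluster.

A quick verdict that none of these cysteines is a ligand could discard all three correct answers.

**1. How could a true ligand be removed with so little effect?**

Reconstitution supplies abundant iron and sulfide without oxygen, conditions that probably let a weakened site fill. Absorbance can return almost completely, and activity can reach around two-thirds of normal, even though the same protein holds its cluster poorly during purification. A single variant is therefore unreliable as a negative control.

**2. What should she do next?**

Her priorities are to measure before reconstitution and to remove ligands in combination.

She should add the three pairwise doubles and the triple, and check their folding, for example by circular dichroism. She should purify the whole set alongside wild type with equal air exposure, scan immediately, and calculate:

Relative occupancy = (A410/A280 of variant) ÷ (A410/A280 of wild type).

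Next she should reconstitute everything under one protocol, desalt, and scan at equal concentrations. The triple is her candidate cluster-free control, and treating it too reveals nonspecific absorbance.

For activity, she should titrate enzyme and time to find the linear range, then compare equal protein amounts on a shared axis. She needs enough replicates to resolve a 30% decrease, and should load more variant only if a pilot gives little signal.

Lastly, she should replace the fourth cysteine both alone and together with its neighboring candidate. A sharp extra loss in that pair would suggest that it stands in for the missing ligand.

**3. What can the chapter then claim?**

Reduced initial occupancy, with progressive loss from singles to doubles to a folded triple, supports the three assignments. Naming the cluster type also requires EPR and iron and sulfide analysis. She should not presume the outcome, because this tolerance is documented in few proteins and many enzymes fail after one substitution. Activity restored in a tube also does not prove function in the methanogen.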